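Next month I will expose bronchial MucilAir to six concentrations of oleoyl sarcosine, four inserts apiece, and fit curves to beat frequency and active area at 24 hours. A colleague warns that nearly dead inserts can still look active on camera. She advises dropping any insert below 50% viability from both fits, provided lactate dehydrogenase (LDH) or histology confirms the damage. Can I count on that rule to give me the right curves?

No, although it is the first rule to try if you find false readings. It removes inserts with confirmed heavy damage, but it has not been validated and may throw away real beating. Her warning is right, though. At 24 hours, this surfactant can leave a sizable active area in mostly dead tissue, even as frequency falls.

The essential thing is to know how much of each filmed insert survived. Take medium for LDH, film, wash, measure resistance, run resazurin and fix for histology. Set vehicle viability to 100%, and put each video readout on a scatter plot against viability.

Next, open the movies of low-viability inserts that pass your area threshold. Anchored, beating cilia should be reported as survivors in damaged tissue. Debris, drift and floating cells give false readings, which you should exclude.

If you find any, try her rule, then refit with cutoffs of 30% and 70% and with all inserts. If the fits agree, present the 50% fit with that comparison. If they differ, present them all. If too few concentrations remain for a curve, give the highest no-effect and lowest-effect doses instead.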